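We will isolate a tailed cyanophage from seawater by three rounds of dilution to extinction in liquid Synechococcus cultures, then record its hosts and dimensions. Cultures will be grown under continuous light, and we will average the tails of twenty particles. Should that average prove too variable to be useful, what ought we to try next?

An average presumes one population, and here only the isolation method vouches for that. When two populations are pooled, extra measurements sharpen a mean that describes neither. Wide scatter could thus signal a second phage, which might also be contributing hosts to your list.

Even three plaque purifications can leave two unrelated phages in one stock. Whether liquid dilution fails similarly needs testing, so attribute the hosts to the lysate meanwhile. Measure many more intact particles by electron microscopy, including the whole tail, and look for separate groups. Assemble reads from that lysate de novo and inspect all well-covered contigs. If you find two genomes and two groups separated well beyond the scatter, match them provisionally by tape measure gene length, which is roughly proportional to tail length. Then try separating them on different hosts, verify each, and repeat the host tests.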